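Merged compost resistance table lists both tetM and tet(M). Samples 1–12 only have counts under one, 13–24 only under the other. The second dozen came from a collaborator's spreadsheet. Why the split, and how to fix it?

Those are two spellings of the same tetracycline resistance gene. Your collaborator almost certainly used a different database or naming convention, and the merge treated the names as separate genes.

Make a lookup table of original and standard names, apply it to both source files, and merge again under tet(M). Then list every gene found in only one dozen to catch other mismatches. Review these by hand, since stripping punctuation can conflate distinct genes, such as aph(3')-Ib and aph(3'')-Ib.

Before comparing abundances, ask for their database version, thresholds and units, because different names suggest different pipelines. If those differ, rerun all 24 from raw reads. Failing that, keep genes both pipelines searched for, mark the others as missing rather than zero, and include source as a batch term.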